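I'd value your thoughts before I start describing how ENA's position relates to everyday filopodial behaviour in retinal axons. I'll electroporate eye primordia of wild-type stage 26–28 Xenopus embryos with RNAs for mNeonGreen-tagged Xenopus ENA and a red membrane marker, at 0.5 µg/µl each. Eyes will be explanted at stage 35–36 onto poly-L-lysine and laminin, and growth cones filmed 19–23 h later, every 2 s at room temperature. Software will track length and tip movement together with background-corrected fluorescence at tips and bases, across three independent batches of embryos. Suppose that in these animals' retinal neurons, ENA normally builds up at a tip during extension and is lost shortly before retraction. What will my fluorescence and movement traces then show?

If ENA behaves as you suppose, the tagged protein should follow it, so I'd expect tips to be bright while they advance and to dim just before they pull back.

The thing I'd pause over is that you're adding an actin elongation factor on top of the endogenous supply. Could the reporter change the behaviour you're describing? Extra ENA might shift filopodial number, length or speed somewhat. To change this answer, though, it would have to break the link between tip occupancy and movement, for example by holding tips permanently loaded or by drawing binding partners into aggregates. That would probably take heavy overexpression. You're delivering a single dose of RNA, which decays and is diluted by cell division, and imaging roughly two days later, so moderate levels are more likely. It's also the frog's own protein, able to form tetramers with endogenous ENA and be recruited and released by the same machinery. And your comparison is between moments in the same filopodium, where total expression is effectively constant over a movie. A somewhat longer or faster filopodium would still gain ENA as it grows and lose it before it shrinks.

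So I expect the straightforward pattern to hold. Background-corrected green fluorescence at the tip will rise as tip movement turns positive and length increases. It will then fall as extension slows or stalls, shortly before movement turns negative, and remain low during retraction. If the tip regrows, the signal should return. The red marker should show no comparable cycle, and once a filopodium is established, its base signal should track movement much less closely than its tip signal.

Individual traces will be noisy, but across your three batches tip fluorescence should correlate positively with tip velocity. Aligning traces to retraction onset should show the green signal dropping first, provided its lead exceeds your 2 s frame interval.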